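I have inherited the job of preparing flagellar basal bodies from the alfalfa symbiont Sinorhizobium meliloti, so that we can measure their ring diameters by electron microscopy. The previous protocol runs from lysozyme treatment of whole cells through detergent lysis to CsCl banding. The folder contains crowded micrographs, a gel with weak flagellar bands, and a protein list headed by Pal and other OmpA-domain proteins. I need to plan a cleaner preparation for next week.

My first impulse is to band the sample twice, but those proteins bind peptidoglycan. If whole-cell treatment left scraps of wall, each scrap could be carrying a cluster of them into the basal-body fraction, and would do so again. I need to break up the carrier.

I will start with detergent, using 1% dodecyl maltoside on ice for 45 minutes with nuclease and protease inhibitors. After clearing debris, I will collect the particles at about 140,000 × g for 40 minutes. Any wall in that pellet will now be exposed and concentrated. I will resuspend it in Tris buffer at pH 7.5 containing detergent, inhibitors, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme, and hold it at 37 °C for 15 minutes. A second high-speed spin should leave the liberated proteins behind before I load the CsCl.

This order has little testing behind it, so half my cells will go through the old protocol for comparison. If warming damages the basal bodies, I will digest for longer at a lower temperature.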